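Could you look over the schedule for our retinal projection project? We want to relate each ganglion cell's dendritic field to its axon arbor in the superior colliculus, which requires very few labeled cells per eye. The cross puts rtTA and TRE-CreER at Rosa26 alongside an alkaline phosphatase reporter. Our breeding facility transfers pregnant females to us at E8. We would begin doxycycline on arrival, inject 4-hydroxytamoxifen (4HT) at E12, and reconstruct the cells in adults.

Ask the facility to start doxycycline at E3, counted from the plug. By E8, the unused Tet promoter will probably have lost inducibility, apparently through epigenetic silencing. You could wait months and have no axons to reconstruct, however much 4HT you injected.

Pilot 1 mg/mL in drinking water from E3 through E13, keep the E12 injection, and titrate only 4HT. Include doxycycline-only litters to detect background. The E2–E4 starting window is only roughly established, so confirm labeling in pilot retinas before committing animals to brain reconstructions.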